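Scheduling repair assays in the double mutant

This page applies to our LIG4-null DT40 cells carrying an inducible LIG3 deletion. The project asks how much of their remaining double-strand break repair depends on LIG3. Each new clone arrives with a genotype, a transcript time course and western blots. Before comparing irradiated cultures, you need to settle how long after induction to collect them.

1. Track extract activity and apoptosis daily to day 5, including day 3.5, alongside uninduced cells. Blots mislead here because the band persists after joining fails on days 2 to 3.
2. Incubate 0.5 to 2 µg of dialyzed whole-cell extract with 50 ng of sticky-ended linear plasmid for one hour at 25°C. Use 20 µl of 20 mM HEPES (pH 7.5), 80 mM KCl, 10 mM MgCl2, 1 mM ATP and 1 mM DTT. This chiefly measures LIG3, although LIG1 supports repair inside cells.
3. Deproteinize, run on agarose and compare products/(products + linear substrate) with control dilutions to estimate what remains.
4. Verify real loss. Even 5 µg should fail, while about 5 ng of purified LIG3 should rescue.
5. Collect at minimum activity, usually days 3 and 3.5, regardless of the band, because apoptosis follows around day 4.
6. Confirm in nulls rescued by another mitochondrially targeted ligase, since trace LIG3 might suffice for repair.

Findings vary between laboratories, so check this timing for every clone.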